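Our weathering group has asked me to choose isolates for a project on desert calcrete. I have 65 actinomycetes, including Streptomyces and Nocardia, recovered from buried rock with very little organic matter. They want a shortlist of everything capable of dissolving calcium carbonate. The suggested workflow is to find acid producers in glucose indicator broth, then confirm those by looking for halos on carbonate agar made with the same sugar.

Both stages assume that feeding sugar will reveal the dissolvers, and I doubt that is safe for organisms from such poor surroundings. In cave Streptomyces, glucose can favour halos on dilute nutrient agar while preventing them on a minimal base, enough to conceal most capable strains. Turning an indicator acidic doesn't reliably predict a halo either. I'll skip the broth filter and plate all 65.

The essential medium has no added sugar. Per litre, I'll use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. A companion batch gets 5 g/l glucose as well, in case some isolates depend on it. Both sets will spend four weeks at 28°C with uninoculated blanks, and I'll log growth and clearing in separate columns. A halo on either earns a place on the shortlist.

I can't assume that desert isolates, especially other genera, respond like cave strains. Counting those positive only without sugar and those positive only with it will tell me. Whether any of them weather calcrete outdoors remains a separate question.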